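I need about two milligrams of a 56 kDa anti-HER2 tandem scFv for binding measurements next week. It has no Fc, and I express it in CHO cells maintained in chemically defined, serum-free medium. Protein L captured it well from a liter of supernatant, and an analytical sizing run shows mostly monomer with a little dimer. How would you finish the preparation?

The usual next step is preparative size exclusion, and that is the right choice here. Load the neutralized eluate onto Superdex 200 in PBS, check fractions on reducing and nonreducing gels, and pool the monomer without the dimer shoulder.

Extra cleanup becomes relevant when the starting material contains bovine plasma or serum. Bovine IgG, albumin complexes and kappa chains can then accompany the fragment off Protein L, and passage through Protein G removes most of the IgG. Your cells grow without serum, so that source is absent. Go ahead with your two columns.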